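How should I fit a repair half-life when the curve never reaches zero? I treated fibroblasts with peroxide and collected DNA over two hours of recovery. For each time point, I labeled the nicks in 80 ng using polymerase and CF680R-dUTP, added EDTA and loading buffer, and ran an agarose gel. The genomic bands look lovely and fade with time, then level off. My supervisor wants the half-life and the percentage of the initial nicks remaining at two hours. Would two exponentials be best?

Hold off on fitting, because some of that plateau may come from your dye stock. CF680R-dUTP can contain fluorescent impurities that run with genomic DNA even when free nucleotide is far away. That floor inflates the percentage remaining and can imitate slow repair. Dye standards will not remove it.

Relabel your samples, including untreated cells, and clean each stopped reaction on a P30 gel-filtration spin column before electrophoresis. Include no-DNA and no-polymerase tubes with the full dye amount, both purified and unpurified. The background's size is poorly documented, so this tells you yours. Repeat the cleanup unless the purified controls are nearly blank.

Measure the recovered DNA, then compute (sample intensity − no-polymerase intensity) / (in-gel calibration slope × micrograms in the band). Check linearity with damaged and untreated DNA mixed at constant mass.

Now subtract the untreated value, since undamaged cultures also yield nicked DNA, and normalize to time zero. Try a single exponential first, and read the percentage remaining from the corrected two-hour point.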